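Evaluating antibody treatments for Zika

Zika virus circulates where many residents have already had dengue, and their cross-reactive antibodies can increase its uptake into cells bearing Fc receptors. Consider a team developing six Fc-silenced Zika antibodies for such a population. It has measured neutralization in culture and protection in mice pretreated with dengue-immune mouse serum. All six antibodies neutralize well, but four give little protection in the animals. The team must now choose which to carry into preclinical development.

The four weak performers should be retested against human dengue-immune serum before any is dropped. An Fc-silenced antibody seems to protect partly by competing with enhancing antibodies on the virion. Because mice and humans favor different epitopes, a candidate can lose against one species' serum and succeed against the other's. Ordinary neutralization and avidity assays contain no competitor and are unreliable for comparing antibodies that bind different sites.

1. Collect convalescent sera from at least two dengue-immune, Zika-naive donors, and handle each separately.
2. Titrate each on FcγRIIA-bearing K562 cells to locate the dilution at which infection peaks.
3. Hold virus with that dilution for 30–45 minutes. Add candidate in a twofold series starting at 2,000 ng/mL, wait a similar time, and add cells. Read infection by flow cytometry after 48 hours.
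4. Compute relative infection as the percentage infected with serum and candidate divided by the percentage infected with serum only. Regard less than about 0.5 at 1,000 ng/mL as a tentative forecast of protection.
5. Establish a mouse dose for every serum, since the volume needed may differ severalfold from that of mouse serum.
6. Administer serum the day before sublethal challenge and treatment the day after. For each donor, test all six candidates, a known protective antibody and a nonbinding Fc-silenced antibody. Include a group given nonimmune human serum. That group and the protective control should stay well, while the nonbinding group should reach the predefined humane endpoints.
7. Remove candidates that fail with the human sera. The mouse-serum results can help order those remaining.

This approach comes from limited dengue evidence, and its extension to Zika is an assumption. Plot relative infection against protection for each donor, adjust the threshold if necessary, and do not let it exclude a candidate unaided. Human serum may be less demanding as well as more relevant, and success in either model does not establish benefit in patients.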